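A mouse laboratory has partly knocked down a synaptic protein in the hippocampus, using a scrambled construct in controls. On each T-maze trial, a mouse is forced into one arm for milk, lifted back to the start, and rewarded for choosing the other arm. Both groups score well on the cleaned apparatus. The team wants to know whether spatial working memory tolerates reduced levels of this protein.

A correct choice can come from remembering room landmarks, direction, or the sampled arm itself. As a simplified model, let s be the probability that landmarks or direction supply the answer, and c the independent probability that arm features do. If the mouse otherwise guesses, then

accuracy = 1 − (1 − s)(1 − c)/2.

Lowering s by d therefore costs only d(1 − c)/2. As c approaches one, the deficit disappears. Cleaning cannot ensure that c is small, because appearance and texture survive it.

Arm identity must therefore stop predicting reward. Rotate a symmetrical cross maze between sample and choice, always starting from room south, blocking north, and rewarding the room location opposite the sample. Constant half-turns would teach mice to revisit the same physical arm, so mix 90° and 180° turns unpredictably in both directions. Since novelty also causes errors, give at least four practice sessions with rotation after standard training.

Compare groups on both versions at equal delays, and test the group-by-task interaction. Support for this approach is limited and comes from rats, so confirm that control mice stay well above chance.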